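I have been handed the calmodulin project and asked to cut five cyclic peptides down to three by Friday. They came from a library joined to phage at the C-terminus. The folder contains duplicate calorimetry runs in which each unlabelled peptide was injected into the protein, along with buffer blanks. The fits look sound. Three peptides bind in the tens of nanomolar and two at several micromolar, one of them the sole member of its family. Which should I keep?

I should keep the three tight binders and drop the other two. I would hesitate over that lone family member if its number came from a single fluorescent conjugate, because a dye can badly weaken binding even at the terminus that once carried the phage. These runs used unlabelled peptides, however, so there was no dye to interfere. Comparing label positions would add nothing to the ranking. Avidity during panning can explain how weak binders survived. I will sort by the calorimetric Kd values and send the shortlist.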